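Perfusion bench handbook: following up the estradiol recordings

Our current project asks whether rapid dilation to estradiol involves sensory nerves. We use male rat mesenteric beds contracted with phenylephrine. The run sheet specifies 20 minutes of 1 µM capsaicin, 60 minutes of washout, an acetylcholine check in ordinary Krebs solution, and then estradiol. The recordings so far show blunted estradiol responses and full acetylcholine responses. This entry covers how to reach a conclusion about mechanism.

The acetylcholine check is run in ordinary Krebs, with nothing to block prostanoids or hyperpolarization. An hour after capsaicin, those pathways can sustain full relaxation even though released calcitonin gene-related peptide (CGRP) has almost silenced stimulated endothelial nitric oxide (NO) production. Estradiol may simply have lost its NO. Pair each step with time-matched vehicle beds.

1. Measure NO-dependent relaxation first, since the interpretation hinges on it. Start 10 µM indomethacin 15 minutes ahead and continue it. Contract with 70 mM KCl, exchanged for equimolar sodium, and deliver 100 nM acetylcholine for one minute. Potassium removes hyperpolarization, but only indomethacin removes the prostanoid cover. Test before capsaicin and at 60 minutes, in companion beds because potassium stimulates nerves.

2. Deliver 300 nM SNAP for two minutes. If this NO donor works while acetylcholine falters, the fault is endothelial. Log that as a treatment effect without discarding the bed.

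3. Record estradiol responses on phenylephrine tone, with and without 100 µM nitro-L-arginine for at least 45 minutes, to establish NO dependence. Keep indomethacin present, since blockade lasting over an hour also brings in prostanoids.

4. Match tone under both inhibitors and subtract percentage relaxation in capsaicin beds from that in vehicle beds. Both groups now lack NO, so a remainder points toward nerves. No remainder fits either NO loss or nerves acting in series with NO.

5. Obtain capsaicin-free evidence. Use 300 nM CGRP(8–37), or test seven days after topical 10% phenol denervation of the superior mesenteric artery, against shams. Confirm that capsaicin dilation is gone and CGRP dilation survives. Remember that phenol damages sympathetic nerves too.

Do not substitute a longer wash, because NO synthase expression drops by three hours. Label existing recordings "capsaicin-sensitive", with nerves and endothelial NO both possible. The underlying evidence is from a single laboratory, and step 1 shows whether it holds on our rig.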